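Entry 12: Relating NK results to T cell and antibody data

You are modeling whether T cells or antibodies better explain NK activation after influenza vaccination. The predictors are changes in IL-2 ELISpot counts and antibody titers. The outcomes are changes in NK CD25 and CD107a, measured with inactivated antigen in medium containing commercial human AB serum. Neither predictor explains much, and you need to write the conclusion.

The usual reading treats CD25 as T cell help and CD107a as antibody function, then concludes that neither matters. However, the participants' antibodies never entered the wells. The commercial pool supplied the same anti-influenza IgG at every visit, supporting both markers from baseline onward. CD25 induction also requires IgG and type I interferon, with no detectable reliance on IL-2.

Replace both outcomes before refitting.

**Obtain the cellular outcome.**

1. Batch-test one serum lot and keep half intact. Deplete the rest on protein G Sepharose and filter-sterilize it. Antigen-specific ELISA should show about 95–98% removal.
2. Thaw baseline and two-week cells side by side, since enhancement fades by twelve weeks. Allow 4–6 hours of cytokine-free rest.
3. Incubate 200,000 cells per well for 18 hours in each serum at 10%, with or without antigen. Include anti-CD107a throughout, and brefeldin A and monensin for the last three hours.
4. Support weak responses with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, matched by cytokine-only wells.
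5. Subtract control percentages. Use the post-minus-pre difference in IFN-γ within each medium as your outcome. The gap between media estimates the IgG contribution.
6. Stratify by cytomegalovirus serostatus and CD57. Seropositive participants show little antigen-driven gain, so also test 5 ng/ml IL-12 with 50 ng/ml IL-18.

**Obtain the antibody outcome.**

7. Expose the same baseline cells to split antigen for six hours in the participant's baseline or two-week plasma. Take the CD107a difference.
8. Model each vaccine type separately. Intramuscular vaccination can increase this response, whereas intranasal vaccination is not expected to.

**Validate the repair.** Results vary among laboratories, and later plasma sometimes lowers CD107a. Check your direction with four-week plasma, whole inactivated virus or 18-hour cultures. Anti-IL-2 should reduce IFN-γ against isotype, while depletion should reduce CD107a and CD25 and spare IFN-γ. Depletion alone has not been shown to reveal a vaccine effect on your original outcomes.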